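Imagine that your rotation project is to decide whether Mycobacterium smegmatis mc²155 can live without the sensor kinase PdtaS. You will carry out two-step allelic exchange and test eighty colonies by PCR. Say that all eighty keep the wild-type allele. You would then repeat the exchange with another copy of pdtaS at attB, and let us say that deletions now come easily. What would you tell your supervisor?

Many of you want to say "essential", and you would be wrong. Take that second copy away and the pdtaS mutant grows almost normally in standard medium. Nobody knows why the direct deletion can fail. Your screen told you what you could isolate, and your question was about what can grow.

So how do you take the copy away? First confirm that the native gene is gone. Then transform that strain with an empty attB vector bearing a different resistance marker, so that it can displace the resident one. In another cuvette, use the same amount of that vector carrying pdtaS. That shows you how many swaps to expect when the cell loses nothing.

Select only for the newcomer, and give small colonies time. Look for loss of the old resistance, prove by PCR and Southern blot that your nulls have no intact copy, and compare verified swaps per microgram.

An essential gene should give swaps only from the second cuvette. With pdtaS, expect them from both. Tell your supervisor that it is dispensable in this medium, and keep the null for phenotyping.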